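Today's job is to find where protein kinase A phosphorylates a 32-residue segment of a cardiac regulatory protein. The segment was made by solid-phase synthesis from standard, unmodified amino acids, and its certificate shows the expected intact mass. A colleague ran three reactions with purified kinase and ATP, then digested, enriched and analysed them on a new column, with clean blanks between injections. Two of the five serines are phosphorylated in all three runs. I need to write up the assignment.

Could those phosphates have come from anywhere else? That question matters when a substrate is purified from bacteria. It may be phosphorylated in the host or bring contaminating kinases along, and enrichment can then reveal sites intermittently with no enzyme added. Labs have mixed experience of this, so with such material I would check by taking at least three substrate-plus-ATP controls through the whole procedure.

This segment, though, was assembled chemically from unmodified building blocks. It has never been inside a cell, so there was no host to phosphorylate it and no host enzyme to co-purify. The clean blanks also speak against carryover. The kinase preparation is the only plausible source, and I can read the results in the ordinary way.

I will confirm that the fragment ions distinguish each modified serine from its neighbours, check that the recovered peptides cover the other three, and report both sites as phosphorylated by our PKA preparation in vitro. I will not rank them without occupancy data or claim that the same thing happens in heart cells.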